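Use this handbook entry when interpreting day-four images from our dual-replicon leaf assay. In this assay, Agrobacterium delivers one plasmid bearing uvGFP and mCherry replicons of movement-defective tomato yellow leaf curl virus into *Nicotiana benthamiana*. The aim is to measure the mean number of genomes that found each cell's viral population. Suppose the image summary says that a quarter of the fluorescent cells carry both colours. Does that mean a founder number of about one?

1. Read that value as a lower bound. The equal-share formula, 4 artanh(0.25), gives about 1.0, but linked replicons can contribute very unequally, for unknown reasons. This makes two-colour cells rarer and can hide up to about half the founders.

2. Recover the green-only (G), red-only (R) and double-positive (B) counts, because the summary discards the information about balance. Set thresholds on single-colour controls, and use at least ten 2.4 mm² fields per group in three repeats.

3. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G), so that each colour has its own mean. This assumes independent Poisson founders and no spread. Its accuracy against a known founder number is not established.

4. Take λ = λg + λr and the green share as λg/λ. Do not judge the share from total green-positive and red-positive cells, since that understates the skew.

5. Compare λ with the equal-share value to see whether the imbalance matters. If G and R are similar, keep the simple estimate. If λ exceeds it beyond repeat-to-repeat error, report λ and the share instead.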